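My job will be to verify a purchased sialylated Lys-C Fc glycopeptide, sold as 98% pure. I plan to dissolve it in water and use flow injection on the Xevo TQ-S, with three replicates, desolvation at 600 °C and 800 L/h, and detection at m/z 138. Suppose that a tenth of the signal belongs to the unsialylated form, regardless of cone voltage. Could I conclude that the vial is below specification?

I would be judging an easily broken compound after subjecting it to considerable energy. A test like that can create the very impurity it reports. Gel labelling of sulfur-modified proteins has this trouble: linked pairs can emerge as labelled single chains, probably because the labelling severs their fragile bridge.

My equivalent of labelling is the hot electrospray. Without a column, molecules that shed sialic acid there arrive alongside any real contaminant, so purity would read low and I might reject good material.

Independence from cone voltage would settle nothing. In this source, breakage can be controlled by desolvation temperature, gas flow and, secondarily, capillary voltage, probably acting while the spray dries. I will first separate the two forms by LC. Unsialylated area D lying under the parent peak P then gives the fragmented fraction, D/(D + P). I will minimize it by varying all three settings jointly from around 400 °C, 400 L/h and 3 kV, preserving usable signal, and count only the separately eluting unsialylated peak against the supplier.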